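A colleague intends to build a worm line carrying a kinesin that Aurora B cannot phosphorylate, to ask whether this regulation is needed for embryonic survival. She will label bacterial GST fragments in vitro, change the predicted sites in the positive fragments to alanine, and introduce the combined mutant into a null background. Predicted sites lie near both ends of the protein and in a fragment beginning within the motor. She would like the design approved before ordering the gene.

Hold the order until each negative fragment with predicted sites has been assayed beside a shorter piece containing those sites. Aurora B can label such a piece well while leaving the longer fragment blank. Only one kinesin fragment pair supports this, but a missed site would undermine her conclusion: the supposedly unphosphorylatable protein might rescue because it retains the site that matters.

She should load each pair equally, use Aurora B with INCENP, include a known substrate, and discount bands seen in kinase-dead, tag-only or no-substrate reactions. Labeling of either piece keeps the region in play. If only the known substrate labels, the region drops in priority without being cleared.

Residues found only in short pieces should be identified by substitution or mass spectrometry and called candidates until supported in native protein. Strong labeling at the protein's ends doesn't make a motor serine dispensable.

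She should then compare alanine, glutamate and wild-type versions for rescue. Failure of both expressed mutants, with wild type rescuing, shows that the residue matters without proving phosphorylation. Approve the order once the paired assays have informed the mutation list.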